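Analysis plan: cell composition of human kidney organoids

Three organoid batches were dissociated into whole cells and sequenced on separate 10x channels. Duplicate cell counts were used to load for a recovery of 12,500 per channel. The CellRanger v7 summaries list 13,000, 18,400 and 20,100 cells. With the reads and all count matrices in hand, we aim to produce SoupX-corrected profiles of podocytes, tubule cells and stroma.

Before running SoupX, we will cap the calls in any library that combines a large surplus with a separate low peak in its log-UMI histogram. The two larger libraries are the candidates, and we will begin with `--force-cells=15000`, a fifth above target. Left in place, near-empty barcodes can multiply the contamination estimate because nearly all their RNA is ambient. Correction would then take real transcripts from the organoid cells.

An acceptable cap leaves some of the low peak showing. Losing it entirely means good cells may be excluded, and we will go higher in that case. The dip between peaks will define each library's UMI cutoff. As a further precaution, barcodes beneath it will be excluded unless a preliminary clustering shows that they carry distinctive markers.

The remaining cells will be clustered afresh and analysed with `autoEstCont` alongside the unfiltered droplet matrix. The margin is only a rule of thumb, so we will compare estimates at several nearby caps. An unstable value, or one far beyond 10%, will prompt another look at the calls before `adjustCounts`.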